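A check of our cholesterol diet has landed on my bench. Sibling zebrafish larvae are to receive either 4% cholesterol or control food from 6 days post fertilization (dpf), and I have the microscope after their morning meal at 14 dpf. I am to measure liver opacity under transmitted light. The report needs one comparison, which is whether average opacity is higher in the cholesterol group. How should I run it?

Most people would simply photograph both groups in the booked session and compare the means. Is there any reason for me to do otherwise?

Timing becomes a problem when nearly every cholesterol-fed larva needs to have a dark liver, as when picking affected individuals or counting responders. At 14 dpf, something like a quarter to a third still look clear, whether fed or fasted for a day. For those jobs I would end feeding at 13 dpf and wait 48 hours, when almost all are dark and controls are still clear.

My report, however, asks only about the group average. The diets already separate at 14 dpf in fed larvae, even with those clear livers included. Another day would give me more dark individuals, which this question does not require. The ordinary procedure will do.

1. I will make one food with 4% added cholesterol by weight and another by the same process without it.
2. I will spread siblings across several tanks per diet at equal density and feed twice daily from 6 dpf.
3. At 14 dpf, I will give the morning meal and then alternate between diets while imaging, so that time since feeding is comparable.
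4. I will anesthetize randomly chosen larvae, lay them on the same side, and photograph them without changing exposure or white balance.
5. Working from coded files, I will divide the mean gray value of each liver by that of the muscle beside it. A lower ratio means a more opaque liver.
6. I will keep the clear livers in the analysis, average the ratios within each tank, and report the difference between diets with its confidence interval.

That answers the question I was given, so I am keeping the 14 dpf booking and imaging the larvae fed.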